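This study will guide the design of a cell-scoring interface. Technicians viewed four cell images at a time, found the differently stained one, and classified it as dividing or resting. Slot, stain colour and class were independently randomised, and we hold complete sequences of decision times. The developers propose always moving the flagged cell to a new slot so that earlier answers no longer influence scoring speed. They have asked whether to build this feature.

Rationale: Moving the cell removes carryover only if earlier answers have no influence across slots. Adjacent trials could suggest this even while older answers transfer. That possibility is only tentatively supported, so we will measure it.

Primary analysis: Before exclusions, we will code eight lags of answer match (R_k = ±0.5), colour match, previous slot contents and target separation d_k. One mixed regression of decision time will include all lags of answer match, slot contents, their interaction and colour match, with technician-specific effects. We will estimate and contrast cross-slot benefits at lag one and averaged across lags two to six.

Spatial models: We will replace the answer terms with Σ R_k × λ^(k−1) × g(d_k), fitting retention λ and range σ per technician by maximum likelihood. AIC will compare constant g, same-slot-only g and g = exp(−d/σ). Predictions will be checked against reserved blocks and observed lag profiles.

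Decision: We will endorse relocation as removing carryover only if both cross-slot intervals exclude benefits of 8 ms, our chosen tolerance. If transfer instead fades with distance, we will recommend piloting larger moves as a partial remedy.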